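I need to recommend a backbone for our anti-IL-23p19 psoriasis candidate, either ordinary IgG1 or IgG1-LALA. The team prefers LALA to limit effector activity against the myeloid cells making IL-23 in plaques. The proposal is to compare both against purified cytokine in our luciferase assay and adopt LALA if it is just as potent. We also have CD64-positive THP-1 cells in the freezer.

That test will make LALA look free of cost. The backbones tie on premixed IL-23, whereas an Fc that binds Fcγ receptors gives about 5 to 20 times the potency when THP-1 cells secrete the cytokine in the same well, perhaps by holding antibody at the site of release.

So I need to thaw those cells. After overnight priming with 10 ng/mL IFNγ, I will combine 250,000 with 20,000 reporters, antibody and 8 µg/mL R848 per well of a 96-well plate, and read at the antibody-free peak, around 16 hours. The companion assay uses conditioned medium and the same reporters, read at around 5 hours. Both backbones and an isotype control go on every plate. I cannot count on either IC50 staying put, so the dilutions must reach both plateaus.

Would the advantage persist in a plaque full of competing IgG? I should not presume so, and will add a human IgG arm. If a gap emerges only in co-culture, those are the potencies I will weigh against effector risk when choosing the backbone.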